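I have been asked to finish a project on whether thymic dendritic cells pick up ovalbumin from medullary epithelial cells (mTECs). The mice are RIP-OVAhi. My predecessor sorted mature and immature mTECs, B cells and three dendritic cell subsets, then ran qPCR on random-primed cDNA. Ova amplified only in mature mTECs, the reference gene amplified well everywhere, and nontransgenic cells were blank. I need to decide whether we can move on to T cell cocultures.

Ordinarily I would read expression straight from qPCR, which can mislead because random primers also copy antisense RNA. That may explain why another line, RIP-mOVA, gives Ova signal in several antigen-presenting subsets, including dendritic cells, despite sharing this promoter. But antisense adds positives, and I have no unexpected ones. These data come from our own line and already show restriction, so separating strands would add little. I will go ahead and culture sorted dendritic cells with specific T cells, without added peptide. Stimulation above that from nontransgenic dendritic cells will support transfer.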